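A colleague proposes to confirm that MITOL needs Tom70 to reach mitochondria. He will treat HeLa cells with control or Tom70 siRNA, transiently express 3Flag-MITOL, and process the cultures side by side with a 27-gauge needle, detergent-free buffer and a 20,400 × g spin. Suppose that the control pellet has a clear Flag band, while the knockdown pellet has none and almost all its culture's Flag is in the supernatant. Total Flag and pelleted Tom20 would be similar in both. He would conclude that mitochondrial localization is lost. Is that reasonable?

His conclusion would be sound. This preparation does have a known trap, which is that a substantial amount of transiently expressed MITOL enters the supernatant even in HeLa cells where imaging shows it on mitochondria. Someone who points to that band alone as evidence of a cytosolic pool is claiming more than the blot shows.

His argument rests on something else. The control cells, handled identically, retain a clear pellet signal, and the knockdown cells lose it altogether. Whatever puts some MITOL into the control supernatant, the procedure plainly leaves mitochondrial MITOL detectable. Similar Tom20 signals show that mitochondria were collected from both cultures, and similar total Flag rules out a simple failure of expression. A wholesale change of this kind is well within what the protocol detects, and it is the expected consequence of depleting Tom70.

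The routine plan can therefore stand.

1. Confirm Tom70 depletion by immunoblotting a sample from each culture.
2. Harvest similar cell numbers into equal buffer volumes, and give each sample the same number of needle passes.
3. Clear the nuclei, then centrifuge the samples together at 20,400 × g for 10 minutes.
4. Run matched cell equivalents of the fractions on one gel and detect Flag, with Tom20 and LDH as the usual fraction markers.
5. Compare control and knockdown at the same exposure, and repeat with independent transfections.

He has no need to add a p97 inhibitor, move to an ultracentrifuge or explain the control supernatant band before answering this question. If the pellet signal reproducibly disappears in the knockdown and remains in the control, he should report that Tom70 depletion causes MITOL to lose its mitochondrial localization.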